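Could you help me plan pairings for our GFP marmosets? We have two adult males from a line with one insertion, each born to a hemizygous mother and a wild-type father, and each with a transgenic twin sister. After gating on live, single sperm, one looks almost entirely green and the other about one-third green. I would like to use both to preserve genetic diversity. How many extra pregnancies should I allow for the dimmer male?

First find out whether he is a carrier. Marmoset twins exchange blood stem cells, and limited evidence shows that a non-carrier's sperm can fluoresce this much despite careful gating.

For both males, culture skin fibroblasts, freeze, thaw and reculture for at least five days to deplete sibling-derived blood cells. Run transgene PCR on these cultures and on sperm, including host-gene, positive and negative controls. Repeat ambiguous tests with purified sperm.

If both samples are positive, budget for half his offspring inheriting the insertion. If both are negative, expect none, however many pregnancies you allow.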